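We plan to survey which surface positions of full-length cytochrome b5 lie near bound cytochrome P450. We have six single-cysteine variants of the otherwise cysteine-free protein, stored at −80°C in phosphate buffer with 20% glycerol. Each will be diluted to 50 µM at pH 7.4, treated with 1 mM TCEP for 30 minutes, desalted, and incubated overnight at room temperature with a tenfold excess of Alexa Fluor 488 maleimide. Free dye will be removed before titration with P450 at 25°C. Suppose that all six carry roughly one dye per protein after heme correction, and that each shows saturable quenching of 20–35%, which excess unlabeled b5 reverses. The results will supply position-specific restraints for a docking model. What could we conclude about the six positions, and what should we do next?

The tempting reading is that all six positions lie near bound P450. Saturation and reversal by unlabeled b5 argue against simple inner filtering or collisional quenching, and support a competable complex. They do not establish where the dye sits.

Could the dye be somewhere other than the cysteine? TCEP was removed, so its interference with labeling is unlikely. However, maleimides prefer thiols without being exclusive to them. A tenfold excess, nominally 10 × 50 = 500 µM, left overnight at room temperature could also modify lysines, histidines or the amino terminus. Dye might also remain associated with the hydrophobic membrane anchor. One dye per protein is an average that cannot distinguish these cases from clean labeling. If the variants share off-target sites, they would show similar quenching wherever the cysteine was placed, which fits these results.

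Could correctly placed dyes give the same pattern? Yes, because energy transfer to the P450 heme can extend over several nanometres, comparable to the size of the b5 heme domain. Multiple binding orientations or P450-induced changes in b5 aggregation could also blur the differences. Even verified labeling would therefore not turn 20–35% quenching into six contacts.

The supportable conclusion is that the labeled preparations bind P450, with nothing yet established about individual positions. The next step is to take cysteine-free b5 through the identical labeling, cleanup and titration before any docking. Substantial dye incorporation with similar quenching would call for relabeling with less dye for a shorter time, until the parent stays essentially unlabeled. A blank parent would support the intended sites, and the data could then serve as loose, long-range restraints at most.

Binding is very likely real. Some off-target labeling is plausible under these conditions, but whether it dominates the signal is uncertain until that control is run.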